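Read a basement membrane protocol quickly and you'll predict that collagen IV vanishes from the mass spectrum. After all, collagenase chops it into pieces that ordinary searches miss. Yet it remains among the strongest signals, probably because its end domains resist the enzyme. An instrument needs only the part it detects to survive.

Now consider some worms.

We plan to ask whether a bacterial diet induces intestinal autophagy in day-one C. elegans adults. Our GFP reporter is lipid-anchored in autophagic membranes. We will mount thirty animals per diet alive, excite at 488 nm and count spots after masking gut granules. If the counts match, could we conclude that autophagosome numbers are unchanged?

Notice that we're discarding part of the image to keep the specimen pristine. Such bargains often underrate how much a well-secured signal can endure. Fixation is our collagenase, and anchored GFP our candidate survivor. Meanwhile, masking could hide real autophagosomes, so equal counts might conceal a dietary effect.

Here is something you couldn't deduce from collagen, and whose mechanism is unknown. Brief fixation in plain 95°C water nearly erases gut autofluorescence at 488 and 561 nm, while reporters in autophagic membranes generally stay bright and in place. Soluble reporters don't, and the lumen rounds up.

So add about 1 ml of hot water, cool promptly, and find the shortest effective exposure, up to a minute. Verify spots in granule-free regions against live siblings, include untagged controls, and then recount without masks.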